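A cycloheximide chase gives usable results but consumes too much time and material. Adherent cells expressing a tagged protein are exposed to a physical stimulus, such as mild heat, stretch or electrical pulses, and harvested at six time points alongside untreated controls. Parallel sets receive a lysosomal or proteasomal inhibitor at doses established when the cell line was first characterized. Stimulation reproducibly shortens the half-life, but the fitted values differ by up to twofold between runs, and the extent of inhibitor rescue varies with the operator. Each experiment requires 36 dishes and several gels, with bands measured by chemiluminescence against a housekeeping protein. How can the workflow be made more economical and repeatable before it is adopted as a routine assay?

Replace the six-point western with a plate-based readout, and test inhibitors at a single endpoint. First, though, confirm that the inhibitors work under stimulation, since doses established in resting cells may not transfer.

- Check each block in stimulated dishes, using LC3-II for lysosomal inhibition, ubiquitin conjugates for the proteasome and puromycin incorporation for cycloheximide. Cycloheximide suppresses autophagy and can blunt the first two markers, so include dishes without it. Electrical pulses may weaken a bafilomycin block, so harvest as stimulation ends, before LC3-II can rebuild. If the drug raises it much less than in controls, failed rescue doesn't exclude autophagy. Carbon electrodes and silicone membranes can take up drugs, while heat or electrolysis may degrade them. To test for loss, expose drug medium to the apparatus without cells and assay dilutions on resting cells.

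- Use a stable HiBiT-tagged line with a lytic luminescence readout, validated once against the blot. If retagging is impractical, use an ELISA for the existing tag, or fluorescent westerns normalized to total protein. Saturated chemiluminescence and an unstable housekeeping signal can both distort half-lives.

- Cut the design to 11 dishes: one shared time zero, stimulated and control at two later times, and both conditions with each inhibitor at the last time, plus two spare for inhibitor checks. Match the vehicle throughout. First confirm with one full curve that decay is approximately exponential. Sample near one and two half-lives, ideally within eight hours.

- Standardize handling with single-use drug aliquots, a fixed pretreatment, and set seeding density, medium volume and passage range. Measure the delivered stimulus and medium temperature. Lyse directly in SDS, diluting for plate assays, so that insolubility isn't mistaken for degradation.

- Fit decay rates to log-transformed signals, and report the stimulated to control ratio within each run. Compare inhibitors by remaining protein, since percent rescue magnifies noise.

Before adoption, have two operators each run it on three days, sharing a reference lysate to separate measurement error from culture handling, and set acceptance limits from those results. If the chase needs to be longer, or autophagy is the main route, a HaloTag pulse-chase is better because it avoids cycloheximide.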